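A hasty reader would take a decayed nitric oxide donor for an empty reagent. Yet S-nitrosocysteine aged in light and air can nearly abolish receptor responses in brain sections, probably through breakdown products. Where fresh donor also inhibits, comparison with this stock would conceal its action.

Plain buffer can mislead too. Washed red cells may burst in it, whereas added protein protects them, probably by coating surfaces and membranes. Subtracting the buffer reading can therefore erase a test protein's modest lytic activity. In both cases, the blank generates an effect that the test sample doesn't fully share.

Consider a worked case.

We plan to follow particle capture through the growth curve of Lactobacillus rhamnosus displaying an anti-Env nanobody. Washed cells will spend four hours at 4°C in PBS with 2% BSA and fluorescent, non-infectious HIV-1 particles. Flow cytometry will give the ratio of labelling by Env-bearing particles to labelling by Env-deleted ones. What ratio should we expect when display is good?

The denominator comes from a reagent presumed inactive because one ingredient is gone. Like the aged donor, it retains other ingredients, and like the buffer, it may give more background than the test sample contains. The ratio would then be too low, and a productive growth phase could be dismissed. Albumin provides a better zero for red cells, but it is already present here and doesn't compete for sugar-binding sites.

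The size of the error has to be learned from this system. Env-deleted particles can adhere more than Env-bearing ones, probably through producer-cell glycoproteins that bind bacterial lectins, so even good capture may give a ratio below two. Include 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) in all binding tubes. Expect background to drop four- to sixfold with capture preserved, bringing the ratio nearer six. Confirm this with and without sugar at each growth phase, and estimate nanobody-dependent capture by subtracting empty-vector cells given Env-bearing particles.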